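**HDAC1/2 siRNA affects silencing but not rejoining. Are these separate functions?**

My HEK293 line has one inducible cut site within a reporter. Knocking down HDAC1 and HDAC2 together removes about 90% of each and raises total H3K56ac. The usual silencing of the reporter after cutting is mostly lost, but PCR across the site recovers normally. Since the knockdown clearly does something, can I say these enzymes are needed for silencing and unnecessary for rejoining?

**Best answer**

The second claim needs more evidence. One break may require so few molecules that your remaining tenth can supply it, with recruitment just smaller or slower. Total H3K56ac cannot reveal that. Nor can the silencing defect, because silencing may need more enzyme than rejoining does. You have to follow the enzymes and their substrate at the break.

1. Transfect targeting and non-targeting siRNAs identically. Choose sampling times from the non-targeting cells, because untransfected cells may recruit on a different schedule.

2. Take chromatin before induction, as induction ends, and across repair, say 4, 16 and 24 hours later. Covering the whole period matters most, since an early sample alone makes delayed recruitment look like absence. Use the same harvests for westerns and repair PCR.

3. Do ChIP for HDAC1, HDAC2, H3K56ac, total H3 and IgG, with the same antibodies in both groups. Check in your controls that the mark actually responds at this break.

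4. Put primers beside the cut so that broken molecules are counted, and include a distant locus. Confirm that both groups were cut to a similar extent.

5. Convert signals to percent input. For each enzyme and time, calculate residual occupancy = (knockdown − its IgG) / (control − its IgG). Skip times when the control is close to background. Compare with uncut cells to identify recruitment, and normalize H3K56ac to H3.

6. Read the curves together. Effective depletion keeps both enzymes near background and acetylation high throughout. Late arrival with falling acetylation suggests residual activity, although it does not prove that this activity drove repair.

If either enzyme still arrives, report that rejoining was unchanged at the depletion achieved and that the requirement is unresolved. Then try a degron or catalytic inhibitor and repeat the local checks. An inhibited enzyme may still bind, so the mark becomes the key readout there. You can say "unnecessary" once rejoining stays normal with local function demonstrably suppressed.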